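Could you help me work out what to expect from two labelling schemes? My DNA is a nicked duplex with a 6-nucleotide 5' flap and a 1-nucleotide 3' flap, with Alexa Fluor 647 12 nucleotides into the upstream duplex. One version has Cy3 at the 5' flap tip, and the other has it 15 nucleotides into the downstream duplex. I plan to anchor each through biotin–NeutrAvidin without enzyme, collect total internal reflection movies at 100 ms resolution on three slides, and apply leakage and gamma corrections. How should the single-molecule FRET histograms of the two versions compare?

Let's draw the two distances, since the readout responds to dye separation, with a Förster radius of roughly 5 to 5.5 nm for this pair. The acceptor sits about 4 nm from the nick. Six flexible nucleotides let the flap-tip Cy3 wander around that junction, so we get an effective separation of roughly 4.5 to 5 nm. With Cy3 downstream, we span 27 base pairs, or about 9 nm. A straight rod would give an efficiency near 0.05, and flexing at the flapped nick will raise that somewhat.

Could brief bent states be hiding within our 100 ms frames? Yes, junction flexing and flap motion should be much faster than the camera, so each construct gives one averaged peak. But to close the gap between the versions, the duplex would have to be sharply bent most of the time, which stacking and repulsion between the arms disfavour without enzyme. Averaging leaves our comparison intact, although a single peak won't prove rigidity.

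Now, what would we see with no transfer at all? After leakage correction we'd have a peak at zero, just as we get from molecules with a missing or bleached acceptor. Those could blend into the downstream version's low peak, so we should confirm a live acceptor by brief red excitation or a later acceptor bleaching step. Cy3 brightness also depends on its surroundings, which differ between flap tip and duplex. Measuring gamma for each construct handles the intensity effect, and even a twofold difference in quantum yield shifts the Förster radius by only about 12%.

So we expect one main peak per version, clearly separated. As rough estimates, the flap-labelled DNA should sit high, around 0.6 to 0.8, and the downstream-labelled DNA low, around 0.1 to 0.3, with the exact positions depending on linkers and salt.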